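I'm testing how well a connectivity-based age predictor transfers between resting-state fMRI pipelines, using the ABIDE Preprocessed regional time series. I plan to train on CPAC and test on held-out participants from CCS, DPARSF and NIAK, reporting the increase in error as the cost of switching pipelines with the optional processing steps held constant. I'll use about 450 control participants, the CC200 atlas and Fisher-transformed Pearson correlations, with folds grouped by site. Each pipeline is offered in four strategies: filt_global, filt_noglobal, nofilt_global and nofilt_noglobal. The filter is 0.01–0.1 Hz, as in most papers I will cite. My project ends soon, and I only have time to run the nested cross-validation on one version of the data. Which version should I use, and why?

Start with what your number is supposed to mean. You want the extra error caused by changing pipelines while the optional steps stay constant. Each pipeline produced its own four versions, so a shared label tells us that a step was requested, without guaranteeing that the same operation was performed.

Consider the filter first. The same nominal band can come from different filter shapes, applied before or after nuisance regression, and it depends on correct handling of each site's repetition time. Any mismatch could alter the correlations and be counted as the cost of switching. Matching your cited papers is convenient, but it cannot remove that ambiguity.

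Global signal regression raises a similar concern. It might reduce motion artefacts and bring the pipelines closer together, but each computes that signal from its own mask and processed data. Omitting a step is the surest way to hold it constant.

Now ask what omission costs. Unfiltered series retain more respiratory and other fast noise, which could worsen age prediction. However, all four pipelines still remove nuisance signals and slow trends, and your outcome is a difference in error. Their drift removal differs, but that belongs to the default processing you want to compare.

Could motion masquerade as age, since children move more? It could, though that mainly limits biological interpretation. Site differences are also tolerable, because your folds keep sites apart and every pipeline can be scored on identical held-out participants.

I would use nofilt_noglobal, and describe the result as the transfer cost with both optional steps off. Before the run, restrict all four pipelines to the same participants and usable regions. Afterwards, confirm that the CPAC model beats guessing the training mean age on held-out CPAC data, since a useless predictor has little accuracy to lose. I am fairly confident this gives the cleanest comparison, though it may not give the lowest error.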